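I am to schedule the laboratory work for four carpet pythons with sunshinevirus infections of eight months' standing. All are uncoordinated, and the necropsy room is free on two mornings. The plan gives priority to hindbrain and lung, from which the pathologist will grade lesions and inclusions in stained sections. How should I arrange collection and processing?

We are picking organs because they are likely to be damaged, and doing so late in infection. That makes me pause, since injured tissue need not still contain anything viable. In snakes like these, brain and lung disappoint in culture, perhaps partly because the brain injury is immune-mediated. For isolation I would need weeks of swabbing, so as to filter and culture the swab with the highest qPCR load, along with pooled liver and kidney.

But that difficulty arises only when the test needs live virus. Our pathologist is measuring the damage itself, and brain and lung are the right places to find it.

I will book two necropsies each morning, put both organs promptly into ten volumes of neutral buffered formalin, and give every animal's tissues the same fixation time before cutting sections at matching levels.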